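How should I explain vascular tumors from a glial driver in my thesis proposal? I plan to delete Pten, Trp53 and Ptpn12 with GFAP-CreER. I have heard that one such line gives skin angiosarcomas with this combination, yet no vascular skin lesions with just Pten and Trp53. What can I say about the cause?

**Best answer:** These tumors arise because that line recombines in rare skin endothelial cells, where losing all three genes is sufficient to produce angiosarcoma. You can state that plainly. The two-gene cross uses the same driver, but the gene combination decides whether angiosarcoma forms, so its lack of vascular lesions never demonstrated glial specificity. Confine the claim to that line, on a mainly FVB/NJ background and induced at four to six weeks. For your own animals, propose co-staining induced reporter tissue, including skin, for CD31 and searching the vessels for labeled cells before deleting anything.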